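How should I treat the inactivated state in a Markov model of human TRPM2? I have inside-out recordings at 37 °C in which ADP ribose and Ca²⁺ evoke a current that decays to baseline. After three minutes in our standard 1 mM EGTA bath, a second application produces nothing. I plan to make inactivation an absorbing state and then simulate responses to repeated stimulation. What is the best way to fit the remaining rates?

Best answer: Test that absorbing state before fitting. Your bath leaves roughly 1 nM free Ca²⁺, and inactivated human TRPM2 apparently binds Ca²⁺ tightly enough to stay trapped there. Repeat the wash with 10 mM CDTA, omitting Mg²⁺ and ADP ribose, to reach calculated low picomolar levels. Expect partial recovery. The evidence is qualitative, so compare equally long EGTA and CDTA washes on one patch. If only CDTA restores current, model the exit rate as k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K the inactivated state's apparent dissociation constant. At cellular Ca²⁺, recovery may still be negligible.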